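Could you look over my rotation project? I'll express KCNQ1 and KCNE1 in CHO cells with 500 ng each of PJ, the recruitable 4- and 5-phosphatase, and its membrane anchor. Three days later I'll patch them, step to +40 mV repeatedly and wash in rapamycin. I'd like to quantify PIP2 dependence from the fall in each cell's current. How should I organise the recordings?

Organise them around the current present before the wash-in. Under those conditions, PJ and its anchor remove nearly all KCNQ1/KCNE1 current without rapamycin, and a within-cell percentage cannot register something already gone. Not every lab gets the same result, so find out what happens in your cells.

Alongside your planned dishes, transfect some with channel, anchor and catalytically dead PJ, using identical amounts and timing. Add a channel-only set too. Choose cells by fluorescence, and never abandon a sound recording because the current looks feeble, as those cells carry the largest effect. At two minutes after break-in, measure end-of-pulse and tail amplitudes, divide each by capacitance, and compare the sets.

Should there be too little current to follow, lower or shorter expression is worth trying, though it may not help and needs a fresh baseline comparison.

With equal active and dead baselines, go on to rapamycin ratios against time-matched dead controls. With a lower active baseline, report the reduction and describe the wash-in as a test of what was left.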